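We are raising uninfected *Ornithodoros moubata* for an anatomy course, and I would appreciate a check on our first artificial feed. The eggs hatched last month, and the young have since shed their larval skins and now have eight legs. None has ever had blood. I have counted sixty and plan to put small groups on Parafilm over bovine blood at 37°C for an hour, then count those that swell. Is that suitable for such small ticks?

Yes, use the membrane as planned. A first meal needs special handling when it falls to larvae that cannot readily feed through a film, as in *Ornithodoros tholozani*. At 14–32 days old, those larvae are left overnight in heparinized bovine blood at 35°C, five per 100 µL, before being washed, dried and kept separately.

Your ticks have moulted and have eight legs, so they are already nymphs. *O. moubata* passes through its larval stage without feeding, and its nymphs are routinely fed through membranes. There is no larval meal to arrange and no reason to submerge them.

Stretch the Parafilm thinly, check for leaks, and bring fresh, anticoagulated blood to 37°C before adding each group. Use blood that has tested negative for *Borrelia* to protect the colony's status. After the hour, let any ticks that are still attached finish, and record the number engorged out of the number offered blood. Return them to ventilated containers, follow the fed ones through their next moult, and give the others another opportunity about a week later.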